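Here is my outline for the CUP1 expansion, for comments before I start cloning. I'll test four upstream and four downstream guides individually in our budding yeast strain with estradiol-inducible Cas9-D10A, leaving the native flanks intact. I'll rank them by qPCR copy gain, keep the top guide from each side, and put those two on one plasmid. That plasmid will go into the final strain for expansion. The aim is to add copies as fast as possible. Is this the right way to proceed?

The main change I'd make is to carry more than one pair forward. At native CUP1, two strong guides can add fewer copies than their solo rates sum to, although they beat either guide alone. A strong guide with a moderate partner can be two to three times as fast as that pair, and a nearly inactive guide can roughly double a strong partner's effect. Your outline would discard both kinds of partner.

It may be that two strong guides often break both ends at once and prevent productive repair. It may instead be that sequence or position decides which guides cooperate. The following steps work either way.

1. If the lab already has a working pair, start by copying its sequences and positions exactly.
2. Express your solo results as copies gained per generation. Don't read them as nicking efficiencies.
3. Pair your best guide, ideally around 0.45–0.49, with a moderate opposite-flank guide, around 0.15–0.21.
4. Also pair it with the strongest opposite-flank guide and, if you can, with one that does very little alone.
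5. Put these pairs, each of their guides alone and a non-targeting control into the final strain. Complete any engineering of the locus first, because it can change solo strength.
6. Take starting samples, then induce triplicate cultures side by side with 10 nM β-estradiol for three days.
7. Count generations as log2(final density/starting density), summed over all passages.
8. Measure copy number by qPCR and calculate (final copies − starting copies)/generations. Use the control to see how much change occurs without targeting.
9. Rank pairs by that absolute rate. A pair can exceed the sum of its solo rates and still be slow.

Treat the winner as a unit, since another guide of similar strength has a different sequence and nick position. If a weaker partner adds more copies per generation, use it. If your original top two match or beat it, go ahead with them.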